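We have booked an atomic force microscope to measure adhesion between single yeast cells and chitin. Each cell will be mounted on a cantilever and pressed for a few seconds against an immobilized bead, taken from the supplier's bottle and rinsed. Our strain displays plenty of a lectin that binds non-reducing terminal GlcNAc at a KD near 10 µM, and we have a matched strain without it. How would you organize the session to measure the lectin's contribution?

Your lectin recognizes only chain ends, and your cantilever samples only a small patch of bead. That patch may contain almost no reachable ends, because chitin chains are long and partly crystalline. Even a densely coated cell could then give force curves resembling the control's.

Spend the preceding day preparing partially digested beads. Expose aliquots to mixed endo- and exochitinases for increasing times, so that internal cleavage multiplies the ends, and keep one aliquot enzyme-free. Wash them all carefully, because soluble digestion products compete at micromolar levels. Use a quick tube adhesion assay to find the shortest treatment giving undamaged beads that collect the displaying strain but few controls.

At the instrument, probe treated and enzyme-free beads with both strains, holding contact force, dwell time and retraction speed constant. For each bead type, subtract the control's mean detachment force from the displaying strain's. Expect a larger difference after digestion, and check that free GlcNAc reduces it.

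This advice extends limited evidence from bead-washing assays. Digestion could also alter surface mechanics, which makes the control strain on treated beads essential.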